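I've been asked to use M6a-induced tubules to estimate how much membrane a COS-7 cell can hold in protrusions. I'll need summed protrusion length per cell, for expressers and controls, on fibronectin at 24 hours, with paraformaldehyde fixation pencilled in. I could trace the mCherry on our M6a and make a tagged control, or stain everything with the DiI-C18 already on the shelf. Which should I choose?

I'm adding up a total across ordinary and remodelled material. That only works if the reporter sees both, since anything converted into a poorly recognised state seems to vanish. I remember that an antibody sandwich assay can badly misread a protein's close relative, possibly because capture changes its shape, while the dilution curves look flawless.

Crisp DiI outlines on control cells would offer the same false comfort. The dye can leave M6a tubules incompletely filled, for reasons not established. I'd miss some, truncate others, and conclude that protrusions hold less membrane than they do.

So I'll use the tag, and put mCherry on a control protein that reaches the plasma membrane without tubulating it. Soluble fluorescent protein won't do, because these tubules contain so little cytoplasm. Before committing to fixed samples, I'll count and measure tagged protrusions in both groups, alive and then fixed. If number or length suffers, the estimate will come from fast, gentle live imaging.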